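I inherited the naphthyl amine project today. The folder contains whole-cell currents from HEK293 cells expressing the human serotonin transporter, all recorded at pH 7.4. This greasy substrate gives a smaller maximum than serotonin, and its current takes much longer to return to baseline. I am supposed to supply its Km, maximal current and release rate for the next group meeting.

I have to consider where the compound goes. Its neutral form can cross the membrane, inhibit from inside, and later escape to activate the transporter again. That could explain both observations.

I will therefore collect the main dataset in MES-buffered bath at pH 5.5, leaving the pipette at 7.2. The neutral fraction, 1/(1 + 10^(pKa − pH)), should drop about 80-fold. I will normalize five-second responses to 10 µM serotonin in the same cell and fit I = Imax·C/(Km + C).

Better amplitudes will not make the tails trustworthy, since enough amine may still leak back to sustain them. For decay, I need to jump from five to ten times Km straight into 100 µM cocaine at pH 5.5, within 100 ms, and treat serotonin likewise. The gap could close completely. If it does, I was watching rebinding, and release is too fast to resolve. If it survives, slow release or a slow conformational step is plausible.

Experience elsewhere is mixed, so I will check buffer against cocaine in my own cells.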